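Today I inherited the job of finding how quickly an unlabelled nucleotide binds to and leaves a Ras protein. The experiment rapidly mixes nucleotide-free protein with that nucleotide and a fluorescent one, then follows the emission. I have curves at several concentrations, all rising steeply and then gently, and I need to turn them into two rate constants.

My first move is to record the same preparation with probe alone, for as long as my longest curve. Some protein may convert slowly from a non-binding state, and calling that competitor release should inflate my on-rate. The state is only inferred, so each preparation needs testing.

I will fit this control to one-step binding by numerical integration. If it rises beyond the predicted tail, I will add non-binding ⇌ competent protein, initially at equilibrium, to the two binding reactions. Then I will fit every curve together, control included, with shared constants.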